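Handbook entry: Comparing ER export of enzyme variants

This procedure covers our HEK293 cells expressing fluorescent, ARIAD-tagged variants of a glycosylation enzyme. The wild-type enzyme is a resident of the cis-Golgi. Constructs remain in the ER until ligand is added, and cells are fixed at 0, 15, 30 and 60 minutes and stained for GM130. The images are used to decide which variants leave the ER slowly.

Golgi colocalization misses export when cargo reaches the surface without accumulating there, as GluN1/GluN2A can. This enzyme stays in the Golgi, so score its arrival as usual.

1. Draw masks from GM130 alone, so that cargo brightness cannot bias them.
2. Divide background-corrected mean cargo intensity inside the mask by that in the remaining cell, to allow for expression differences.
3. Verify that wild type rises after release, because Golgi readouts vary among labs.
4. Compare each variant's rise with wild type, since slower enrichment indicates slower delivery.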